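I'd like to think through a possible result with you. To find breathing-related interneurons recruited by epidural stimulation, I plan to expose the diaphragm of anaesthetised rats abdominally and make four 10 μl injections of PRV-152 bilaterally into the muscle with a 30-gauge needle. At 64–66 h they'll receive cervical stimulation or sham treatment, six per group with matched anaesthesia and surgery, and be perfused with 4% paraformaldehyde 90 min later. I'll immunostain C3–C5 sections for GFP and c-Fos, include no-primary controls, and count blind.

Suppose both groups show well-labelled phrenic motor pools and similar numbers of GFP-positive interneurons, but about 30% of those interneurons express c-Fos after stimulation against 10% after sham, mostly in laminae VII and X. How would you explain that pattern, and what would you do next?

Pseudorabies infection can itself induce c-Fos, and by 64–66 h it may account for some of your 10% baseline. However, both groups share the infection time, surgery and extent of labelling, so it doesn't explain a tripling after stimulation.

I'd read this as stimulation recruiting interneurons connected to the phrenic motor pool, roughly an extra fifth of those labelled. Laminae VII and X fit, since phrenic premotor interneurons lie there. Their activation could be direct or come through afferent or descending pathways.

Next I'd confirm the difference with the rat as the unit, identify the cells with excitatory and inhibitory markers, and then silence the leading population to see whether the breathing response shrinks.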